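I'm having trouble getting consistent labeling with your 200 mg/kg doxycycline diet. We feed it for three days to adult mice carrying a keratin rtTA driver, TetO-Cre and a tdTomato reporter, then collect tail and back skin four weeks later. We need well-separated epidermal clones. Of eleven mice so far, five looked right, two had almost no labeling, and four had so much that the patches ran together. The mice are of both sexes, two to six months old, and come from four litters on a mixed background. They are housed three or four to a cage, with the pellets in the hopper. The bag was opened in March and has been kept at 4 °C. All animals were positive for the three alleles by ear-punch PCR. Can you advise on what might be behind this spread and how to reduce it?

The likeliest cause is uneven doxycycline intake. Over just three days, reluctance to eat a new diet, competition at the hopper and differences in body weight all change the dose, and sparse labeling sits on a steep part of the dose response curve.

The most direct fix is a single weight-based dose by intraperitoneal injection or gavage. As a starting pilot, try 1, 5 and 25 mg/kg body weight in three mice each, aiming for about 1% of basal cells or fewer at one week. Score tail and back separately, as their best doses may differ. If you prefer diet, accustom the mice to a matching plain diet for a week, replace all food at induction, and weigh mice and pellets daily. A lower concentration fed for seven days can even out intake, although it broadens the labeling window.

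Three other causes are worth checking:

- Transgene dosage or expression may differ. Standard PCR usually doesn't distinguish one copy from two, and silencing can vary on a mixed background. Check zygosity by qPCR and breed single-copy animals from one proven sire.
- TetO-Cre can recombine sensitive tdTomato reporters without doxycycline, so patches accumulate with age. Examine two or three untreated triple carriers, and screen an ear punch for fluorescence before induction to exclude leaky animals.
- Age, sex and hair cycle affect the skin, especially on the back. Induce at seven to eight weeks, when back skin is usually resting, and use one sex or analyze them separately.

The quickest first step is to sort your eleven results by litter, cage, sex, weight and date. Clustering by litter suggests genetics, clustering by cage or weight suggests intake, and heavy labeling in the oldest mice suggests leak.

Degraded diet would not explain the overlabeled animals, and 4 °C is appropriate if the bag stays dry and dark. Replace it if it is over about six months old or the two weak mice were the last ones fed.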